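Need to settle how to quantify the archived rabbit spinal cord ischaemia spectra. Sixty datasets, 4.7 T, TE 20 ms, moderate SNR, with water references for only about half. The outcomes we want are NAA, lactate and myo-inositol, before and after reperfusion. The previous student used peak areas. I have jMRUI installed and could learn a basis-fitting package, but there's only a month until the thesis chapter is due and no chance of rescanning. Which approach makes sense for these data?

Use basis fitting with QUEST, which is already in jMRUI. At TE 20 ms, peak areas are unreliable because myo-inositol overlaps its neighbours and lactate sits on lipid and macromolecule signals.

Simulate a basis in NMRScopeB for your sequence, field and TE, including broad components near 0.9, 1.3 and 2.0 ppm. Include glycine, which is abundant in cord grey matter and can be mistaken for myo-inositol at 3.56 ppm. They may not separate at 4.7 T, so report their sum if the estimates are strongly anticorrelated. Settle the settings on six varied spectra, then fit all sixty identically.

Report ratios to total creatine, using the water-referenced half to check that creatine stays stable through reperfusion. Avoid excluding fits by percentage error, which discards low baseline lactate, and report lactate plus lipid if they won't separate.

If QUEST isn't working within a week, use AMARES for NAA and lactate and treat myo-inositol plus glycine as exploratory. LCModel is worthwhile if a colleague already runs it.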